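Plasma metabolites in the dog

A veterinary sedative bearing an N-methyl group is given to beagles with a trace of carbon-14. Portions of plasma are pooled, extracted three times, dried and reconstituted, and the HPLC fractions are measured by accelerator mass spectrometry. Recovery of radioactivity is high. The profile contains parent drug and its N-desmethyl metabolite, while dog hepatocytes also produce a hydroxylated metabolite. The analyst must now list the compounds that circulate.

Before writing the list, analyze untouched plasma by LC-MS with as little handling as possible. Thaw reserved aliquots spanning the pooled times, precipitate the protein once in the cold, and inject promptly without evaporating. Run the fully processed extract alongside them.

This is necessary because recovery follows only the carbon-14. During a long workup, an N-hydroxymethyl metabolite can lose formaldehyde and become the N-desmethyl compound. Its label then joins a peak that everyone expected, and the profile looks normal.

Search both preparations at high resolution for every known metabolite, including parent plus 15.995 Da and parent minus 14.016 Da. Confirm each by retention time and fragmentation, and compare its signal relative to parent. If the hydroxylated metabolite appears only in fresh aliquots, list it as circulating but unquantified, and describe the N-desmethyl peak as a possible sum of both.

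Evidence for this loss comes from one drug, so test yours by taking blank plasma spiked with hepatocyte incubate through both procedures. Until fresh plasma has been examined, write only "not detected in processed extracts."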